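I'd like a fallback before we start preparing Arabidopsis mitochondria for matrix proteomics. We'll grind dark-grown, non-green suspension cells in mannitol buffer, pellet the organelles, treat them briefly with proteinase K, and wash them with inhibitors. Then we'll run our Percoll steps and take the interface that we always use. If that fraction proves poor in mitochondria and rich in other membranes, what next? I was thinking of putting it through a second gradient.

Thylakoids are the first suspect in most dirty plant preparations, but your non-green cells largely remove that worry.

Look instead at the order of operations, in which an enzyme works on the outside of the organelles before their density is used to find them. A familiar band position can owe something to low-density material riding on the particles. Once the two are uncoupled, the particles go deeper and the light material stays above.

If that happens to your mitochondria, the old interface will look both depleted and dirty, while a better fraction may lie beneath it. A second gradient would only repurify the leftovers, and you might abandon a treatment that was working.

I can't promise this for Arabidopsis. It is known in Acanthamoeba, where a short proteinase K digest shifts mitochondria from 25%/35% down to 35%/50% Percoll without breaking either membrane. They probably lose attached fragments of other organelles that had been keeping them afloat.

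So your next move should be to search lower. Put 2 mL of a denser isotonic step under your present layers, using 50% Percoll if they stop short of that. Run treated and untreated halves together, and keep every interface and any pellet separate. Blot for a matrix protein and your likely contaminants, and test integrity by protease protection. If the treated mitochondria have moved down intact, harvest that band through the side of the tube.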